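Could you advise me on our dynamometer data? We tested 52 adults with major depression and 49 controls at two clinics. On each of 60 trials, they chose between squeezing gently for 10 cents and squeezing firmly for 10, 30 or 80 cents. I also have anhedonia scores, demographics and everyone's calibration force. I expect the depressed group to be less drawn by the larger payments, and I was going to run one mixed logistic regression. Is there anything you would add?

Yes, find out who squeezed firmly on all 60 trials, even when both options paid 10 cents. Such people can be roughly three times as frequent in a depressed group. They can make it look unusually industrious at 10 cents and cover up the other patients' shortfall at 80. Your model assumes bell-shaped individual differences, so don't count on it to handle them. Some samples show no imbalance, which is why you need your own count.

1. Graph individual choices by payment. Tally always-firm and always-gentle choosers separately in each group, and apply Fisher's exact test.
2. Declare your primary analysis now. Run your regression with and without the always-firm choosers, including group, payment, their interaction, age, sex, clinic, and participant intercepts and slopes.
3. From each run, give group differences and confidence intervals at all three payments and for 80 minus 10.
4. Examine anhedonia associations both ways, and see whether flagged people differ in symptoms or calibration force, allowing for diagnosis.

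Dropping more top scorers from one group lowers its mean automatically. Should your conclusion change, present both how many never varied and how the others behaved. Avoid calling the former highly motivated, since the squeeze may simply have been undemanding.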